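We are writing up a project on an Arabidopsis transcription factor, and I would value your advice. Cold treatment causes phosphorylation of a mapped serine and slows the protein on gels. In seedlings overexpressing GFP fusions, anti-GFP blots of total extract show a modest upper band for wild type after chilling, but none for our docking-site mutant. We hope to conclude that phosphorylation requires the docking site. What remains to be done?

That conclusion could turn a partial defect into an absolute requirement. Your wild-type shift is already modest, so weaker phosphorylation could go unseen. Obtain a phospho-specific antibody for that serine. Immunoprecipitate the fusions from chilled and unchilled seedlings with phosphatase inhibitors present, trying about 10 mg of protein initially, and blot for both phosphoserine and GFP. A reproducible cold-induced phospho-band, however slight, shows that phosphorylation persists. Its absence supports "undetectable at this serine" only when both fusions are recovered similarly, wild type responds, and alanine-substituted and untagged controls give no phospho-signal.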